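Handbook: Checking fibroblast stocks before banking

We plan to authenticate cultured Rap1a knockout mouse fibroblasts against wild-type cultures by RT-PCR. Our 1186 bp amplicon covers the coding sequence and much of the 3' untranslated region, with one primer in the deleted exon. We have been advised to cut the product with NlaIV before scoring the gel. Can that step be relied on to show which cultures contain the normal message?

Yes. NlaIV cuts parental product into 213 and 973 bp fragments. It spares the products of two transcribed retrocopies, reinserted Rap1a messages that give true knockouts a band despite clean no-RT controls.

1. Digest pure parental product alongside your samples to confirm complete cutting.
2. Run digested and undigested products together, because parent and copies otherwise form one band.
3. Score the fragments, since uncut material can include parent-copy heteroduplexes.
4. Bank knockout cultures lacking the fragments seen in wild type. Hold any showing them for contamination and genotype checks.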